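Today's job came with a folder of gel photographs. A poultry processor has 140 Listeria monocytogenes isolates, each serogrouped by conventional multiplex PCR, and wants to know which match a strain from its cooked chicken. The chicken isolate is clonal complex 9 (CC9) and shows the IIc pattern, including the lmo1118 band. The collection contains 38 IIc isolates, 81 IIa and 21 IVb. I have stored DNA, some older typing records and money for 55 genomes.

It is tempting to send only the IIc isolates. But IIc differs from IIa on these gels by the lmo1118 band alone, and that gene can be missing from near-identical members of one clone. A true match could read as IIa even though the chicken isolate has the band. I need positive evidence of another identity before excluding anything.

1. I will list the site's complexes from the old records and search any existing CC9 genomes for marker loss.

2. I will keep the IIc isolates as candidates. Clear IVb patterns can go, since they contain bands that positively identify another group.

3. I will calibrate assays for the site's other complexes on known positives and negatives at similar DNA concentrations. On gels, I will require a strong band of the correct size. If I use qPCR, the cycle threshold cutoff goes just above the early true positives. Faint or intermediate signals stay unassigned, because a false call could discard a match.

4. I will test the IIa isolates for those complexes, commonest first, removing clear positives each round.

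5. I will confirm the species of the leftovers and reserve genomes for them, then spread the rest across IIc isolates by place and date. If money runs short, I will sample both groups and call the others unresolved.

6. Genome-wide distance to the chicken isolate will decide matches.

The share of CC9 missed by the gels is about Uf/(P + Uf), where P counts IIc isolates, U counts unassigned isolates, and f is the CC9 fraction among sequenced unassigned isolates. Loss varies between clones, so I need my own figure. I will search raw reads to separate deletion from PCR failure, since the region can assemble poorly, and sequence a few excluded isolates to check those calls.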